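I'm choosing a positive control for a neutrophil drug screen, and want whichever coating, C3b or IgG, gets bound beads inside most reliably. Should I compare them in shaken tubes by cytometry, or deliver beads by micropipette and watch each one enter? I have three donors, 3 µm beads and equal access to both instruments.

Your second option sets up each encounter for the cell. When a test makes responding that easy, weak and strong triggers can both clear the bar. Honeybees offer an example: they respond equally to well and poorly learnt odours at training strength, probably because the response has hit its ceiling, and show the difference only on dilution.

Your equivalent of the concentrated odour is pipette contact, whose length or firmness may push cells into engulfing. C3b and IgG can look identical that way, whereas in suspension most bound IgG beads enter and many C3b beads don't. You could end up with a poor positive control.

Use the tubes, and save the pipette for questions about mechanics. Attach an Atto647 oligonucleotide to the beads, and coat at matched densities below the uptake plateau. Shake ten per cell in serum-free medium at 37°C for 10–25 minutes. Split on ice, add buffer or 1 µM complementary BlackBerry Quencher oligonucleotide, and fix after ten minutes.

Take the background-subtracted mean fluorescence of all neutrophils with quencher (Q) and without (U). The internalized fraction is (Q/U − r)/(1 − r), where r is the corresponding ratio for free beads. Pick the coating that scores higher within donors.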